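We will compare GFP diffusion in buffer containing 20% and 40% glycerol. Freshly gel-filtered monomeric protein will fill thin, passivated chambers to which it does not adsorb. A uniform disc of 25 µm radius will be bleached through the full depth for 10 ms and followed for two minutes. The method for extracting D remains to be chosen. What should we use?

Reducing a recovery to one rate is risky when a slow minority hides within it. In nuclei, a few percent of lingering protein can bleach deeply and lower the fitted D while the fast D stays constant. Labs disagree about that pool, so check for it if you ever work in cells.

It requires something to retard the protein, though, and your purified monomer has nothing to stick to. Your bleach is also negligible beside a recovery lasting seconds. The ordinary analysis applies.

1. Subtract background and correct for imaging losses.
2. Normalise to the pre-bleach intensity.
3. Fit the standard one-component formula for a uniform disc.
4. Compare D across independently prepared solutions.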